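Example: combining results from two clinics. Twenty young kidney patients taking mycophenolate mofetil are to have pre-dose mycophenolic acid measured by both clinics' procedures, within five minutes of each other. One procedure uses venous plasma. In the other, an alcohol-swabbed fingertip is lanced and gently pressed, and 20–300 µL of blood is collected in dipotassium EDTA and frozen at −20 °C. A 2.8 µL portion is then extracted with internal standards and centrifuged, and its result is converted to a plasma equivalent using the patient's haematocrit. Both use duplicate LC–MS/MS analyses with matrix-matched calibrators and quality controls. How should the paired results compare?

The detail that catches a specialist's eye is the pressed fingertip. A finger prick yields a mixture of arteriolar, capillary and venous blood, and squeezing can add tissue fluid. Could that make its drug concentration differ from the venous one?

For dilution to matter, tissue fluid would have to make up a substantial part of the sample. Gentle pressure should add little. As a rough illustration, even 5% of entirely drug-free fluid would lower a result of 2.0 mg/L only to 1.9 mg/L, and real tissue fluid contains some drug. That shift is comparable to ordinary assay imprecision and well within the roughly 15% tolerance usual for such methods.

Capillary and venous concentrations can also differ while a drug is being absorbed and distributed rapidly. These samples are taken before the dose, however, when concentrations change slowly and blood and tissues are close to equilibrium. Neither the sampling site nor the five-minute interval should make much difference.

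The large difference between the specimens is one the procedure already handles. Mycophenolic acid is highly bound to albumin and stays almost entirely in plasma, so red cells effectively dilute it. At a haematocrit of 0.40, plasma containing 2.0 mg/L corresponds to about 1.2 mg/L in whole blood. Dividing by one minus the haematocrit restores 2.0 mg/L, and using each patient's own value allows for the anaemia common in kidney disease. Internal standards and matrix-matched calibrators account for differences in extraction and ionisation.

The converted fingertip results should therefore agree closely with venous plasma. The twenty pairs should lie near the line of identity, with little systematic bias and most differences within roughly 15–20%, supporting the pooling of the two clinics' pre-dose results as plasma concentrations.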